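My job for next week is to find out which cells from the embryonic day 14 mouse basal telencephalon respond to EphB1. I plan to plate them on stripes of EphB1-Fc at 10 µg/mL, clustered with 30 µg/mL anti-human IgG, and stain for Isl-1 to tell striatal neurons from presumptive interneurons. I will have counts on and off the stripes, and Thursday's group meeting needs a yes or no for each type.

That coating repels the interneurons but leaves striatal neurons evenly spread, so I would wrongly give them a no. They accumulate on stripes at 50 µg/mL with 80 µg/mL antibody. Repelling one population doesn't prove that the dose suits the other.

I need both coatings side by side, each with an Fc-only control matched in molarity and antibody. I'll score the types separately, correcting for stripe area. Accumulation won't prove that cells stop. If it appears only at the higher coating and the controls stay even, I'll report a response and adopt that coating.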